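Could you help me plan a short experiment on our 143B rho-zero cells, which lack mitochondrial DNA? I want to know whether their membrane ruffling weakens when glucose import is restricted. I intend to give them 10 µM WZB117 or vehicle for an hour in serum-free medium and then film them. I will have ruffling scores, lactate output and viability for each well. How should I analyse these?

Your planned comparison will do. Extra work is needed in cells that respire: in brief, serum-free assays of activated human CD4+ T cells, WZB117 reduces oxygen consumption well below the dose that stops glycolysis. Labs' results vary, so anyone using respiring cells should titrate against both pathways.

Yours lack mitochondrial DNA and have no working respiratory chain to inhibit. Confirm that lactate falls and viability holds, then compare ruffling with vehicle. Weaker ruffling would support a need for glucose import, within the ordinary limits of inhibitor evidence. Go ahead without oxygen measurements.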